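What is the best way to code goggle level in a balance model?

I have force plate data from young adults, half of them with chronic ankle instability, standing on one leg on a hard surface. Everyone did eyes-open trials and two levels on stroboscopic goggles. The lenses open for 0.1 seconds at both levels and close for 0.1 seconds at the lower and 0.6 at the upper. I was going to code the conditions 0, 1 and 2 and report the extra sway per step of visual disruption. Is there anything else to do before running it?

Make condition a categorical factor. Your upper level hides more of the scene but also flickers more slowly, so it is not simply a larger amount of the same disturbance. A line through 0, 1 and 2 could have a convincing positive slope entirely because of the jump from eyes open, even if sway then stays flat or falls.

Start by working out what each level delivers. The occluded fraction is closed / (open + closed), and the frequency is 1 / (open + closed). Your lower level is 50% at 5 Hz, and your upper is about 86% at 1.4 Hz. Use those values as labels.

Next, write down your expectations. For this task, healthy adults should sway considerably more than at baseline, with little difference between levels. People with unstable ankles may do as badly or worse at 5 Hz, so the groups may separate best there. The plateau is reasonably well supported, but the reversal is uncertain. Fast flicker might itself upset balance, or people might stop relying on vision only once it is obviously poor. Neither explanation is established.

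Before looking at results, commit to total or mediolateral center-of-pressure velocity. Calculate 100 × (condition − eyes open) / eyes open for each person at each level. Fit group, setting and their interaction, allowing for repeated measures, and test the interaction two-sided before you consider merging the levels.

Then plot raw velocities within each group to see whether difficulty really increased. Check the sequence of trials and the number of failed attempts, since retries bring extra practice and fatigue. If everyone did the lower level first, you cannot distinguish an improvement at the upper level from learning, and you should say so.

In your next round, counterbalance the order and pilot several settings with an eyes-closed reference. To isolate the cause, vary frequency and occlusion independently.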